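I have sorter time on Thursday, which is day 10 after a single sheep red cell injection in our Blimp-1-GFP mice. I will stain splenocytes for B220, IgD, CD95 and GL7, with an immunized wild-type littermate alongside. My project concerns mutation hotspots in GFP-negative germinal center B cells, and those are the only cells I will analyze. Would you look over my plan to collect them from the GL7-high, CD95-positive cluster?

Most people would start with B220-positive, IgD-low, CD95-positive, GL7-high cells, and for your question that is the right choice.

That gate causes trouble when the aim is to recover mutated cells expressing Blimp-1. They appear to lose GL7 on the way to becoming plasma cells, so one then has to add the GL7-low, reporter-bright fraction while keeping out the largely germline GL7-negative, reporter-dim fraction. You want only GFP-negative cells. They have not begun that rise in Blimp-1, so the associated loss of GL7 does not remove your targets.

Draw the standard gate on live singlets. Use the littermate's germinal center cells to set the GFP threshold, and sort cells below it directly for PCR. Include some follicular B cells to estimate amplification and sequencing error. Keep in-frame reads without premature stops, and score only bases with quality of at least 30. Calculate percent mutation as 100 times the germline mismatches divided by the bases assessed, then map the mutated positions to find your hotspots.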